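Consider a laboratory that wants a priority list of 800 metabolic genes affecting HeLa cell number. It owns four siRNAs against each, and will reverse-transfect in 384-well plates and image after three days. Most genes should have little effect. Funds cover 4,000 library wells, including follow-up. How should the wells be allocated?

Start from the output, which is one estimate per target, drawn from several imperfect tools. Each tool adds a systematic error that no amount of repetition shrinks. Such errors can be moderated by averaging after measurement, and probably also by mixing beforehand, which thins out each tool's side effects while their common action remains.

The tools here are siRNA sequences. Keeping them apart costs 3,200 wells per replicate, so the laboratory could not even duplicate its screen, and might gain nothing in return.

For ranking, a four-siRNA pool can be at least as reproducible as the mean of its members. This is an empirical finding on which laboratories differ. The first allocation is therefore a subset run in duplicate in both formats, each correlated with averaged siRNAs from another vendor. Pools are retained unless bootstrapping over genes shows a clear advantage for singles.

The screen then uses equal pools at 20 nM total, in two independent replicates, or 1,600 wells. Calculate y = log2(count + 1), then z = (y − median)/(1.4826 × median absolute deviation) over each plate's library wells. Rank by mean z, and assign the remaining wells to new sequences against the highest-priority genes.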